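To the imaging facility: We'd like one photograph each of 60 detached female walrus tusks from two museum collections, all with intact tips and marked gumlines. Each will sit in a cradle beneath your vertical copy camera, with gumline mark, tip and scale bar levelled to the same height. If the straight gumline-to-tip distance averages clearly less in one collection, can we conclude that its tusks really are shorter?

Reply: Breakage would be most people's first thought, but your tips are all intact. The other thing I looked at was your reliance on a single picture for each length. When one end of an object is nearer the camera than the other, the span between them is foreshortened. In living walruses, unnoticed head tilt does this to tusks and makes the animals score too young.

That error requires the measured line to slope out of the image plane. Your levelling puts both endpoints in a plane parallel to the sensor, along with the scale, which is just the condition under which a photograph gives the true distance. Extra views would have no lost length to recover.

So yes, a clear difference would mean shorter tusks in that collection. We'll take one exposure per specimen, and you can measure against the bar and compare the means as usual.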